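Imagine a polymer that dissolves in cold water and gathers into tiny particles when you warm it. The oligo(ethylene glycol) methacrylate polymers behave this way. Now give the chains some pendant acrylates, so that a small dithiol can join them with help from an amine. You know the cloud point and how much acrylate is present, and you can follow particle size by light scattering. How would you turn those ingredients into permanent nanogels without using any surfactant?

You might stir them into water and turn up the heat. The instrument could well show lovely small particles. But heat alone makes this polymer aggregate, so that reading tells you nothing about bonds. Let the sample cool, and your particles may simply dissolve.

Think about where the reagents are. We suspect that chains collapsing out of water leave most of the dithiol and amine behind, although nobody should treat that explanation as proven.

What you should do is put polymer, dithiol and amine into one tetrahydrofuran solution before any particles exist. Take half a milligram of polymer per millilitre, one dithiol for every two acrylates, and a catalytic amount of triethylamine. Drip the fresh mixture into three times its volume of briskly stirred, deionized water at seventy degrees Celsius. Give it two hours at that temperature, vented in the hood.

The recipe comes from just one copolymer, so test your own. Cool it and rewarm it, watching both size and scattered intensity. A real network swells and shrinks back. Loose chains separate, and the signal all but disappears.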